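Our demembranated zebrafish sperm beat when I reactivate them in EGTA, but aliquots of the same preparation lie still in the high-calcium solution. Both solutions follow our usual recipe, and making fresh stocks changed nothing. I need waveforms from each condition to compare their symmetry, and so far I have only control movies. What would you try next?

Try dropping ATP to 50 µM, with 50 µM ADP for more consistent frequencies. Although ATP accelerates flagella, it also reduces how many reactivate. Calcium intensifies this, so 150–200 µM can silence a pCa 4 sample despite a motile control. That boundary is not well established, so locate yours by comparing 50, 100, 150 and 200 µM in both solutions at constant ADP. Judge by the proportion beating steadily in your highest calcium, and accept the slower rhythm. Then film both conditions at that one concentration.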